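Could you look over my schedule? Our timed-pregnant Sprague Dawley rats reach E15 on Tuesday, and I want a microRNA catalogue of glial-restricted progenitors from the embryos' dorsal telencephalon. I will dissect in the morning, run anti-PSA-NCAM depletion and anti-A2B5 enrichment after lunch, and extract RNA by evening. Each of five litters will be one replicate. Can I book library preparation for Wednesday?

Book it a week later. Tuesday's cells will probably be nearly 80% neurons, which match your selection markers and so withstand any extra enrichment. That figure is not widely confirmed, so stain an aliquot for βIII-tubulin.

Put each isolate onto fibronectin/laminin in DMEM/F12 plus N2 and 10 ng/mL bFGF, without serum. Split all five twice over seven days, keeping only attached cells. Progenitors will expand while neurons detach or die. Extract when parallel wells are βIII-tubulin-negative, and state in your paper that the catalogue comes from expanded cells, whose microRNAs may have changed.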